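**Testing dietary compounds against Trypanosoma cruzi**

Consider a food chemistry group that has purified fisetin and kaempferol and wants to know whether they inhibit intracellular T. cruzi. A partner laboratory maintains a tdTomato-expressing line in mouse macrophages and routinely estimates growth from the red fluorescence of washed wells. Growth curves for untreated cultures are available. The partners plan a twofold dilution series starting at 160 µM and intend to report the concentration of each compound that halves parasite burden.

For these compounds, the primary measurement should be a count of stained amastigotes. Both are flavonol aglycones, a class that can contribute red signal in macrophage cultures at tens of micromolar despite emitting mainly green. Washes and blanks do not reliably eliminate it. As the dose increases, background replaces the light lost from parasites, and the curve flattens.

The evidence comes from limited work with Leishmania, and the proposed cause, emission from cell-associated flavonols with a free 3-hydroxyl group, is unproven. However, changing the parasite offers no protection against background from treated host cells. Each laboratory should locate its own threshold for each compound.

Begin by choosing an endpoint from the untreated growth curves, before the signal declines or the host cells rupture. Infect and treat chamber slides in parallel with the plates. At the endpoint, fix the slides, apply Giemsa stain, and score 200–500 macrophages per culture under oil immersion. The infection index is the percentage of cells infected multiplied by the mean number of amastigotes per infected cell. Percent inhibition equals 100 × (1 − treated index/vehicle index), and nonlinear regression against concentration yields the IC50.

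To establish where fluorescence remains valid, expose uninfected macrophages to every concentration, wash them, and read them. Wells without cells miss retained compound. Exclude concentrations at which this background exceeds vehicle variation or the infected signal climbs with dose. At the others, correct for background and calculate 100 × (1 − treated signal/vehicle signal). These values support an IC50 only when they bracket 50% and should otherwise be listed individually. Any attempt to recover excluded doses with matched cell blanks must be verified against counts.

Finally, confirm that the two readouts agree for a reference drug such as benznidazole, which tests the reporter without clearing the flavonols. Determine the macrophage CC50 for the same exposure and report CC50/IC50. Values near or below 1 suggest that host injury may explain the effect.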